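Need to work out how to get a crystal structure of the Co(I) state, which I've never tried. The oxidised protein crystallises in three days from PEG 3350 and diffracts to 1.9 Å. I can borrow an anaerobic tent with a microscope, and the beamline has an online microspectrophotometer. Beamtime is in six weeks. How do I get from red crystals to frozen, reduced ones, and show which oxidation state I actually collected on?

I'd grow the oxidised crystals as usual, reduce them by soaking in the tent, and record spectra before and after diffraction.

1. This week, move plastics and degassed solutions into the tent and confirm that titanium(III) citrate gives Co(I) in solution. Set up plenty of trays.
2. Bring crystals in by week two and wash them in anaerobic mother liquor with slightly more PEG.
3. Soak in 5 to 10 mM neutralised titanium(III) citrate, well buffered at pH 7 to 8 if tolerated, trying 1, 5 and 30 minutes. Look for red turning through brown to grey-green.
4. Cryoprotect with about 20% glycerol plus reductant, and freeze inside the tent if its owner allows liquid nitrogen. Freeze oxidised and Co(II) controls too.
5. At the beamline, look for a strong Co(I) band near 390 nm, versus about 475 nm for Co(II) and 350 and 530 nm for aquo Co(III). Thin crystals avoid saturation, and a loop of soak solution gives the background.
6. Collect at low dose and recheck the same spot and orientation, since X-rays can themselves reduce cobalt. Missing axial ligands support Co(I) but don't prove it.

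If reduction stalls, try deazaflavin photoreduction. If crystals crack, soak in gradual steps or crystallise reduced protein in the tent. Ask for early microspectrophotometer access to test your soaks.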